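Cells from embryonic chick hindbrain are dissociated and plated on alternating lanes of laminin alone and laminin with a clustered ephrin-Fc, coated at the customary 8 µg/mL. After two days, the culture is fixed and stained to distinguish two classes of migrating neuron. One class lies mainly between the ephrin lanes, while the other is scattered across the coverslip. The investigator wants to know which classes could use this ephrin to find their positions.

It is too early to call the scattered class unresponsive. Halting a cell can take more protein than turning one away, so avoidance by one class does not show that the coating is sufficient for the other.

Repeat the assay with 8 µg/mL and at least 40 µg/mL side by side. Give each dose an Fc-only control matched in molarity and clustering antibody. For each class separately, divide soma counts by lane area to obtain densities, then calculate preference as D_on/(D_on + D_off). A value of 0.5 means no preference. Adopt a dose that resolves both responses, if both exist, while controls stay near 0.5.

Should the class remain scattered, compare a downstream signal, such as Src phosphorylated at tyrosine 418, on and off the lanes. A difference suggests detection and justifies more protein. Should it accumulate, use time-lapse imaging to distinguish arrest from attraction or adhesion.

The fivefold step rests on limited evidence, and some stop responses need no increase, so titrate with your own protein lot and surface.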